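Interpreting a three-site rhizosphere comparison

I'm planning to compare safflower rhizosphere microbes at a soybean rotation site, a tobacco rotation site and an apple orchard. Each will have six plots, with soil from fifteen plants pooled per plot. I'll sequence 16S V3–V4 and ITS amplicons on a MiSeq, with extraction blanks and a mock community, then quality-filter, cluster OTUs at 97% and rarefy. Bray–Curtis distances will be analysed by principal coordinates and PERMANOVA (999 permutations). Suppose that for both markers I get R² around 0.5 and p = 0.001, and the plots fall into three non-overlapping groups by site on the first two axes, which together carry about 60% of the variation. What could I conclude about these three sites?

Let's start with what the distances respond to: differences in the relative abundance of amplified sequences. If the sites had the same communities, we would see intermingled plots, and site labels would explain about 2/17 of the variation by chance, an R² near 0.12. An R² of 0.5 corresponds to a pseudo-F of about 7.5, and p = 0.001 is the smallest value that 999 permutations can give.

Could unequal spread produce that? PERMANOVA does respond to dispersion, and the orchard plots might well be more variable than the others. But spread alone would give us tight and loose clouds around a common centre. We have three separate clouds on axes carrying 60% of the variation, and a balanced design makes the test fairly robust to unequal dispersion. We can run a dispersion test to describe the variability, but even a significant one would not erase that separation.

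What else could supply site-specific sequences? Reagent contaminants or processing batches could, but they would have to rival the abundant DNA in rhizosphere soil and track site for both markers. That is unlikely with clean blanks, a sensible mock community and samples processed together. Rarefaction deals with unequal depth, and we would routinely remove plant and organelle reads.

Then we ask what the site label contains. Each cropping history occurs at one location, along with its own soil, moisture and management. Six plots tell us how consistent that location is, but do not replicate the cropping system. This limits the explanation while leaving the site comparison intact.

So we can conclude that safflower rhizosphere bacterial and fungal community composition differs clearly among these three sites at the time sampled, with site accounting for about half the variation in Bray–Curtis terms for each marker. Attributing that difference to soybean, tobacco or orchard history would require several independent sites of each kind, or rotations assigned within a site.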